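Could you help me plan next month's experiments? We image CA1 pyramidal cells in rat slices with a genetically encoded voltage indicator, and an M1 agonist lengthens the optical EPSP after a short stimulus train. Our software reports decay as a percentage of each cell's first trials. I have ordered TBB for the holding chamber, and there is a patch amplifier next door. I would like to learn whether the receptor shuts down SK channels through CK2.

Most people would soak slices in TBB and repeat the imaging. However, TBB itself slows EPSP decay, even with SK blocked, and your percentages would hide that. The agonist could look ineffective while still inhibiting SK.

Borrow the amplifier. In vehicle-treated and TBB-treated cells, voltage-clamp tail currents at baseline, in agonist, then in 100 nM apamin. Compare F = (I_agonist − I_apamin)/(I_baseline − I_apamin) between groups. If CK2 is required, TBB should push F toward 1.

Reports differ between labs, so also image a TBB wash-in and inspect decay in milliseconds.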